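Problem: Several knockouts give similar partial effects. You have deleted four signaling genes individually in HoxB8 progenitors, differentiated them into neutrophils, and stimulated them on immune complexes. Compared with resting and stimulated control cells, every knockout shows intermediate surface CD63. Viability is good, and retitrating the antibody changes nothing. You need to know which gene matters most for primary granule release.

**Likely cause:** Intermediate staining can conceal a complete block. Other vesicles carry CD63, so a line that releases no myeloperoxidase (MPO) above background may keep roughly half its signal, while another line's staining reflects release accurately. Signaling knockouts can also start with less surface CD63.

**Remedy:**

1. Plate equal numbers of every line with and without immune complexes.
2. Chill, spin and assay the supernatants by MPO ELISA. Stain the cells for CD63, a neutrophil marker and viability, rejecting conditions with dying cells.
3. Subtract each line's own unstimulated value from its stimulated value. For each readout, percent inhibition is 100 × (1 − knockout increase / control increase).
4. Order the genes by MPO inhibition over three or more independent experiments, and show CD63 beside it.

**If resting CD63 is low:** Check whether the fold rise is preserved, and stain permeabilized cells for total CD63.

**If the assays disagree:** Trust the cargo and confirm with elastase. The discrepancy is too thinly documented to support a correction factor for your old data.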